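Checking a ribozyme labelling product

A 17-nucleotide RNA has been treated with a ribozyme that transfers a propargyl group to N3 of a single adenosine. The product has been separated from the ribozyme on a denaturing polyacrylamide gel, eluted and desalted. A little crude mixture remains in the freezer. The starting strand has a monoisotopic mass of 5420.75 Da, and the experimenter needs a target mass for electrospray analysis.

Set the target for the purified strand at the starting mass plus 28.03 Da, which here is 5448.78 Da. Simply adding propargyl (+38.02 Da) gives an answer 10 Da too high, because the base changes during workup. Alkylation at N3 exposes C2 to attack by water, which opens the six-membered ring to a formamide (+56.03 Da). This intermediate then loses its formyl group, leaving a stable aminoimidazole. After gel purification, conversion appears essentially complete.

Measure the starting strand, crude mixture and purified product together. Fresh crude product should lie at 5458.77 Da, and any formamide at 5476.78 Da. A fall of 10 Da on purification supports the assignment. Next, click a small portion to biotin azide with copper catalysis and look for a gel shift, since the alkyne survives. The UV trace of a digest is a poor substitute, as the product seems to absorb little at 260 nm.

The pathway is inferred and its rate is unknown, so check all three masses after any other workup. N3-methyl and N3-allyl adducts convert only partly and can give mixtures.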